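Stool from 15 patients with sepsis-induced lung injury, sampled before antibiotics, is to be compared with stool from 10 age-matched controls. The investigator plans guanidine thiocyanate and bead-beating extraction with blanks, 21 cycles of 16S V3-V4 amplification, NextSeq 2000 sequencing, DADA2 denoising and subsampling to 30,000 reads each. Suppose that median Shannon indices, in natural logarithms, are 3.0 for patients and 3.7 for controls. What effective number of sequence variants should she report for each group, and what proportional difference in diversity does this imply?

I need to undo the logarithm before comparing these groups, because the exponential of Shannon's index gives the number of equally abundant variants that would produce the same diversity. First, though, I want to see whether anything in the procedure could create a gap of 0.7.

Could the reads run out before the community is adequately sampled? At 30,000 reads, a variant at 0.1% gets about 30 reads, and one at 0.01% gets about three. Rarer ones will often be missed or discarded in denoising, which matters for richness but carries little weight in Shannon's index. The sampling bias is roughly the number of variants divided by twice the read count, so 300 variants give about 0.005. Even an unseen tail holding 1% of the community across a thousand variants would add only about 0.1. Both figures are well below 0.7, and the groups are sampled to equal depth.

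I also wonder whether template could run short in watery stool from septic patients, letting reagent contaminants compete. Ordinary stool holds roughly 10^10 to 10^11 bacteria per gram, so even a hundredfold reduction leaves ten million or more in a 100 mg extraction. That should swamp reagent DNA, and she has sampled before antibiotics, used only 21 cycles and included blanks to reveal exceptions.

I would therefore report median effective numbers of about 20 variants for patients, since exp(3.0) is 20.1, and about 40 for controls, since exp(3.7) is 40.4. Transforming each sample first will give essentially the same medians. The ratio is exp(−0.7), or 0.50, so patients have about 50% lower effective diversity, and controls have about twice that of patients. The 19% drop in the raw index understates this difference. These figures reflect both richness and evenness, and the number of variants actually detected will be higher.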